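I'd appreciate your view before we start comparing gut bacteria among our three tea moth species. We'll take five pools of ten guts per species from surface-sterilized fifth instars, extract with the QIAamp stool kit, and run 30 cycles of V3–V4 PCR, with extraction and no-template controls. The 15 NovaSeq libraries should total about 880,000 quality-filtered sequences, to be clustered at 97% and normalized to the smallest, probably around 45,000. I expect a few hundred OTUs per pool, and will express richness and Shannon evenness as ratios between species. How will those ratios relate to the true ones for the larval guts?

Amplicon sequencing samples the 16S molecules in each pool, and the chance of seeing an OTU depends on its share of those molecules and the number of reads. Richness counts every detected OTU equally, so it is sensitive to rare members. Shannon diversity is driven mainly by the common ones, and evenness divides it by the logarithm of richness, which dampens any error in the count.

The natural question is whether 45,000 reads would miss enough rare bacteria to distort the comparison. An OTU making up 0.01% of a library would yield about 4.5 reads and be detected roughly 99% of the time. Even one at 0.002% would appear in roughly 60% of samples. With a few hundred OTUs, you have on the order of a hundred reads or more per OTU on average, which leaves room for quite uneven abundances. To shift a ratio materially, one species would need a much larger share of its members below those levels than the others, and nothing you describe suggests that. Rarefaction curves from your own reads should show the counts levelling off.

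Normalizing to the smallest library gives every pool the same sampling effort. All three species also share the extraction, primers, cycle number and clustering, so much of the method's bias will be common to both sides of each ratio, and your blanks will identify reagent contaminants.

Your ratios should therefore be reasonable approximations of the true ones, with no reason to expect substantial inflation or compression from sequencing depth. Evenness ratios will generally be the steadier of the two. Calculate both measures for each pool, divide the species means, and give confidence intervals based on five pools per species. They will describe 97% OTU diversity in pools of ten fifth-instar guts, and you can go ahead at the planned depth.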